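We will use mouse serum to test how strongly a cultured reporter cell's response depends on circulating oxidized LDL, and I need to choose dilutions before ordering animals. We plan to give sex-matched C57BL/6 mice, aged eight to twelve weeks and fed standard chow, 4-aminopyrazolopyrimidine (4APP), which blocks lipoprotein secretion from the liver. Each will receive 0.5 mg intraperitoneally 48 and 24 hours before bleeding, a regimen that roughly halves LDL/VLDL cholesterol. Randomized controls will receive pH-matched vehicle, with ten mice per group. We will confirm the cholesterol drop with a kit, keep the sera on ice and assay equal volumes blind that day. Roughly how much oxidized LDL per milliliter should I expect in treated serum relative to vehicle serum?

Halving LDL/VLDL cholesterol halves oxidized LDL only if the oxidized share stays constant, so that is the assumption to examine. Chow-fed mice carry most of their cholesterol in HDL, with perhaps 10 to 20 mg/dL in LDL and VLDL, and only a small part of that is oxidized. If the share were one percent, then after treatment you would still have about fifty native particles for every oxidized one originally present. A shift to just two percent would erase the expected drop.

Whether that happens depends on formation and removal. Scavenger receptors clear heavily oxidized particles within minutes, and mildly modified ones last hours, so by 48 hours the level should largely reflect conditions under the drug. If formation is proportional to LDL, you get half. If the oxidant supply is limiting, you get little change. Your dose, about 20 to 25 mg/kg twice, also traps fat in the liver and can stress it, while reduced lipoprotein secretion cuts vitamin E export. Half the substrate oxidized at two to three times the rate would give 1 to 1.5 times the control concentration, and slower hepatic clearance would push that higher. Your cholesterol kit cannot distinguish these outcomes.

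Oxidation after bleeding should be minor, given a few hours on ice with serum antioxidants present. Animal variation is manageable too. With thirty percent scatter and ten mice per group, the ratio has a standard error near thirteen percent, small enough to reveal a true halving.

I would plan for roughly the same oxidized LDL per milliliter as in vehicle serum, using identical twofold dilution series that accommodate anything from half to double. I am unsure of the exact ratio, but confident that you cannot rely on a halving, and the risk is that treated serum will not be depleted at all. Before ordering the full cohort, measure oxidized LDL per volume in a small pilot, using an assay validated for mouse serum.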